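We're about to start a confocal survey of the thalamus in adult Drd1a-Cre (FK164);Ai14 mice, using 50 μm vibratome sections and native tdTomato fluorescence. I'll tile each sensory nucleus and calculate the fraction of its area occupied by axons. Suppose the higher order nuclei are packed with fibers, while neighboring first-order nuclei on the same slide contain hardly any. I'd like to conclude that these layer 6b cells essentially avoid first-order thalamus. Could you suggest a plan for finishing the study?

Keep the survey for describing higher order innervation, and add viral tracing for the claim about avoidance. In this line, Cre-dependent viral GFP strongly labels the borders of some first-order nuclei that have hardly any Ai14 fibers. A crowded nucleus next door therefore doesn't show that you would detect every input. The reason for the mismatch is unsettled, and viral labeling of unintended cells is one candidate, so the controls below matter.

1. In mice from your cross, slowly inject 200 nL of AAV2-CAG-Flex-ArchT-GFP into the cortex on one side. Choose and record a titer, and leave the pipette in place for five minutes. Repeat the procedure exactly in a Cre-negative littermate.
2. Across animals, cover the sensory areas corresponding to your nuclei, including some large injections with strong expression. Note any spread into adjacent areas or Cre-positive layer 6a cells, since you want to attribute the axons to layer 6b.
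3. Wait three to four weeks, perfuse with 4% formaldehyde, and postfix for 24 hours.
4. Cut an ordered series through the injection site and the whole thalamus. Collect red and green confocal stacks from the same fields, starting with pixels of about 1 μm.
5. Follow the descending fibers, but also search every first-order nucleus whether or not you see axons entering it. Score the borders separately, as a whole-nucleus average could dilute a narrow band.
6. At the injection site, verify that the GFP cell bodies express tdTomato. Verify also that the littermate has no GFP labeling. If either check fails, inject a lower dose in new animals.

Where no axons appear, report "not detected" alongside the cortical areas and injection sizes. Where border fibers appear and the controls pass, describe them as a projection of the Drd1a-Cre population and drop the claim of avoidance for those nuclei.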